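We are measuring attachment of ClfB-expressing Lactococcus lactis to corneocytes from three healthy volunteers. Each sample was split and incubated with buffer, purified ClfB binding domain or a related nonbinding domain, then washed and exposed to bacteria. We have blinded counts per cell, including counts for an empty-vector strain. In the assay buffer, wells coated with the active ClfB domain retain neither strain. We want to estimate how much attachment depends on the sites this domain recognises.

Begin with what contributes to a count. A buffer-treated cell carries background bacteria, B, plus bacteria attached through the adhesin, S. If pretreatment removes a fraction f of that specific attachment and adds N bacteria that stick to the blocker itself, then:

Treated mean = B + S(1 − f) + N.

N matters when a domain self-associates. Protein bound to the host cell may then catch the same adhesin on bacteria, producing clumps and cancelling the inhibition. That would call for blocking with a different protein that shares the ligand.

Here, however, the immobilised domain does not capture the ClfB strain. N can be taken as zero, and the ordinary comparison is valid. Subtracting the treated mean from the buffer mean leaves Sf, so:

f = (buffer mean − treated mean) / (buffer mean − empty-vector mean).

Calculate this for each volunteer, and confirm that the nonbinding domain gives a value near zero. Report f as the share of specific attachment blocked at this concentration. It covers all ligands the domain binds and cannot single out one.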